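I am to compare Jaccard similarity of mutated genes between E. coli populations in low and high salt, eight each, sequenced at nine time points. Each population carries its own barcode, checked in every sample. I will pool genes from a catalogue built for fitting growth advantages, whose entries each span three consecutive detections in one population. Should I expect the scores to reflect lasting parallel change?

Cross-contamination could fake shared mutations, but the barcode checks cover that.

Pooling across time makes me pause, because groups can score differently just by differing in some incidental contributor. In dopamine transporter scans, a small head raises measured binding when a fixed number of bright voxels is averaged after scaling to a template. The equivalent here would be mutations detected only once. When private, they enlarge the union, making the treatment with more look less parallel. Frequency cutoffs and chance corrections don't cure that, so raw calls need comparing with and without them.

But this dilution needs single detections in the input, and every catalogue entry has at least three. Another persistence filter would remove nothing. I expect the scores to reflect persistent changes, though I can't say which salt level will lead. I'll pool the genes, compare mean similarities and permute population labels as usual.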